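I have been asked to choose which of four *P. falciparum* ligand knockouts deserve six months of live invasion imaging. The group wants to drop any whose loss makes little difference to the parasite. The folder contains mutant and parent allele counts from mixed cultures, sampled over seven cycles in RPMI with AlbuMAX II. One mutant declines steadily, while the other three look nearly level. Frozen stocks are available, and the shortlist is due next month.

Allele counts measure fitness in the medium that fed the culture. For an invasion ligand, a cost near the noise in AlbuMAX can be many times greater in human serum. If I drop those three now, I could discard our most informative mutant. The shortlist needs competitions in both supplements at once, because comparing new serum cultures with the old counts would confound supplement with blood batch.

I will split one preparation of RPMI 1640 containing HEPES, glutamine and hypoxanthine. Half gets 0.5% AlbuMAX II, and half gets 10% non-immune, blood-group-compatible serum, without heat inactivation. If space permits, a 50:50 blend makes a third arm. Lots, erythrocytes and handling stay fixed.

Each mutant and the parent first need two cycles apart in every medium, to limit switching effects. I will then pair each mutant 1:1 with the parent as synchronized rings, in replicate 5 mL wells at 5% hematocrit and 1% parasitemia, feeding daily and regularly cutting back to 1%. I want DNA at mixing and at all seven cycles afterward, since a weak line may be almost gone by the fifth.

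After calibrating the assay with known DNA mixtures, I will discard mutant fractions p outside its quantifiable range and fit ln[p/(1−p)] against 48-hour cycles, well by well. The negative slope gives s. My decision table will show s for each medium and the cycle-by-medium interaction test. An intermediate value in the blend would support a supplement effect.

A substantial cost in either medium keeps a gene in contention, as selection can also be stronger in AlbuMAX. The evidence across ligands is thin, so my choices remain provisional until repeated with another serum pool, another erythrocyte donor and independent clones in both media. Where the media agree closely, follow-up can use AlbuMAX. I will make no claim about importance in patients.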